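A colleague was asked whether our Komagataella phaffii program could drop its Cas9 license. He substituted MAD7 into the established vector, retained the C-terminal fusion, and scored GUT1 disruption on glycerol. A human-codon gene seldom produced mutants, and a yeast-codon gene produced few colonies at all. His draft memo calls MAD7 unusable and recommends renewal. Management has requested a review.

Such plates can arise when MAD7 inherits Cas9's SV40 nuclear localization signal, which may forfeit nine-tenths of attainable editing. Host recoding can then reduce both editing and colony recovery. The memo is therefore premature.

He should pair several human-codon genes with either SV40 or the yeast's Set7 signal, one copy at the C-terminus, and compare disruption and yield using a common guide. Set7 is the favorite, on limited evidence. The licensing decision should follow a test of the best construct on our production targets, where Cas9 may still prove more dependable.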